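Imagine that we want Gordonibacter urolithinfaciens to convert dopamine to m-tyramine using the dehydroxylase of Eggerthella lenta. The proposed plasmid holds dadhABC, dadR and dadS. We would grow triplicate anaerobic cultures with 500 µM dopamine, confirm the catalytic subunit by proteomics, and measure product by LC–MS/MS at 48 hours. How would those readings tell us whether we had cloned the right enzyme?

Work backward from the product peak.

1. A peak requires turnover, which requires an enzyme that is expressed, matured and supplied with electrons.

2. Every function needed for turnover must come from either the host or the insert.

3. This host does not replace the functions of dadhD–H, which probably serve those three processes. Losing any one of the five abolishes activity, even the helicase-domain gene or the hypothetical gene.

4. The proposed plasmid lacks all five. It will therefore give no activity with the right enzyme, just as it would with a wrong one.

5. Proteomics cannot resolve this, because the enzyme is still made when most of these genes are individually absent.

It follows that the insert must bring its own support, and that annotation is a poor guide to which genes to keep. The support must also match the enzyme, since the catechin dehydroxylase's accessory set does not substitute.

Clone dadhA–I with dadR and dadS, a combination that is active in this host. Score it by m-tyramine formation alongside the donor and an empty-vector strain.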